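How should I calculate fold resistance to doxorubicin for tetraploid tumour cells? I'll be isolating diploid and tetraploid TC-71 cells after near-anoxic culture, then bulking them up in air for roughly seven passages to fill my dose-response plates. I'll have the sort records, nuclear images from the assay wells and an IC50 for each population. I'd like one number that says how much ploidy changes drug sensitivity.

Your IC50s will come from distant descendants of the sorted cells, while the names on the flasks describe sorting day. That gap matters in SK-ES-1, also a Ewing sarcoma line. Its diploids emerge from severe hypoxia with normal nuclei but, 6–10 passages on, have enlarged ones resembling the tetraploids'. Never-hypoxic diploids show no such change. The mechanism is unknown, and you'll need to check TC-71 yourself before assuming that a sibling ratio compares two ploidies.

Sort both ploidies from an unexposed culture as well, and passage everything together. Record nuclear area for all four populations and the parent after sorting and again at plating. If the exposed diploids enlarge, measure DNA content, since similar nuclei prove neither equal ploidy nor equal drug response.

Calculate fold resistance as each population's IC50 divided by that of the passage-matched, unexposed diploids, once you've confirmed their nuclei are stable. The unexposed tetraploids' ratio addresses ploidy, while the exposed tetraploids' ratio combines ploidy with hypoxic history. Report both, and keep the exposed diploids out of the denominator.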